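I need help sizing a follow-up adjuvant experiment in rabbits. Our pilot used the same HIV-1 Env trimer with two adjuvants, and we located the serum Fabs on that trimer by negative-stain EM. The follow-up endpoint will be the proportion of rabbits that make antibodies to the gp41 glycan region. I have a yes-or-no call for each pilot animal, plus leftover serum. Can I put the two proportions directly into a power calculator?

Rescore all the pilot rabbits with a second, heterologous trimer before calculating anything. The immunogen can fail to show antibodies that a related trimer reveals, notably at conserved gp41 sites. If this happens more in one arm, you will size your experiment around a difference in visibility.

Pick a stable, native-like trimer that the rabbits were never given, that retains your glycan site, and that binds their sera in ELISA. For each rabbit, set up one complex per trimer, using 15 µg trimer and 0.5–1 mg Fab overnight. Purify by size exclusion and collect comparable particle numbers. Rerunning the original trimer also shows how much your calls vary through sampling alone.

Call a rabbit positive if either map shows the response, and check the remaining negatives with a competition assay. Work out each arm's proportion per probe and combined. Use the combined proportions for planning, and define the follow-up endpoint the same way. If the gap closes, the adjuvants may differ only in which antibodies dominate. There is too little evidence to substitute a standard correction factor for this measurement.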